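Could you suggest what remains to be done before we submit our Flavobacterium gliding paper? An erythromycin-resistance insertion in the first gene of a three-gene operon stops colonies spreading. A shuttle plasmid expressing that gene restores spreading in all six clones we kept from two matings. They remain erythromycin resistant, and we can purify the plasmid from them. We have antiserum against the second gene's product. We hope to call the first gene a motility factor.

Use that antiserum on the rescued clones first. Your insertion may shut down the whole operon, and a shuttle plasmid can restore downstream expression, apparently by recombining at the locus. That can affect every clone, leave resistance intact and coexist with free plasmid. The mechanism is not firmly established, so examine the DNA too.

1. Blot the wild type, mutant, empty-vector control and all six clones, using the cultures you score for spreading. Cover the third gene by RT-qPCR.
2. Test each clone for vector-chromosome junctions by PCR. Also amplify from chromosomal sites outside the cloned fragment to detect loss of the insertion.
3. If spreading clones still lack downstream expression, state that the first gene suffices for rescue. If expression has returned, any of the three genes could be responsible.
4. To resolve that outcome, delete the first gene in frame without a marker, complement from a distant site with minimal shared sequence, and recheck expression.

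Until then, describe the operon as involved in motility and keep the first gene as a candidate.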